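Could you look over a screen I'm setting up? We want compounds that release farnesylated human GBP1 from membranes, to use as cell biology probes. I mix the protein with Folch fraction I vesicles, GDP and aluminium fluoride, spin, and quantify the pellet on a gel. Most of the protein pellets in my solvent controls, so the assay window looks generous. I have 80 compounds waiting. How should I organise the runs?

Hold the compounds until you know there is bound protein to release. With Folch, activated GBP1 tends to assemble into free discs and stacks, leaving vesicles largely bare. Those polymers sediment unaided, so your screen could end up ranking polymerisation inhibitors.

1. Change to brain polar lipid extract. Folch containing 25% cholesterol is an alternative, but raising the charge with phosphatidylserine or PI(4,5)P2 does not restore binding.

2. Incubate 10 µM GBP1 and 0.5 mg/ml vesicles in magnesium buffer with 200 µM GDP, 300 µM AlCl3 and 10 mM NaF for 10–15 minutes at room temperature.

3. Replace the spin with FRET between Alexa Fluor 488 near the C-terminus and 0.5% rhodamine-PE. Excite at 495 nm, subtract direct rhodamine excitation, and look for I590/(I590 + I520) to increase upon activation.

4. Confirm by negative stain that protein fringes the vesicles, using a lipid-free sample for comparison.

Reports of this lipid dependence are mixed, so test your Folch beside polar extract first. Begin screening once fluorescence and images both show a coat.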